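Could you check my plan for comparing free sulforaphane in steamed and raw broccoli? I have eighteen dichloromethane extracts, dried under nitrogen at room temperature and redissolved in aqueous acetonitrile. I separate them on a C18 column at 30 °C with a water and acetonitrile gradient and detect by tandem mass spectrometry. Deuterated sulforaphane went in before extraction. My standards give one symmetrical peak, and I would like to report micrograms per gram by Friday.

Your setup is suitable, so proceed with ordinary internal-standard quantitation. Sulforaphane needs special temperature precautions in gas chromatography, where minutes in a hot column can convert it to 3-butenyl isothiocyanate. Your separation takes place in liquid at 30 °C, so that cause of loss is absent and the gradient can stay as it is.

1. Prepare calibrants spanning the expected concentrations, each with the same amount of deuterated standard as the samples.

2. Plot the ratio of sulforaphane area to deuterated standard area against the amount of sulforaphane, and check the residuals, especially at the low end.

3. Inject raw and steamed extracts in random order, including an extraction blank, a spiked sample and periodic check standards.

4. Read the micrograms in each extract from the curve and divide by the grams of tissue extracted. State whether this is fresh or dry mass, since steaming can change water content.

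Compare the treatments using independently prepared portions as replicates. Label the results as free sulforaphane, because the assay excludes protein-bound material and unhydrolyzed glucoraphanin.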